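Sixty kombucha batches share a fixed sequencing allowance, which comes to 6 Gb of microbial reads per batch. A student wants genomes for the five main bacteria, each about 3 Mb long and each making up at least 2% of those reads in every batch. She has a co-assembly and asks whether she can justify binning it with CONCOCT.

First derive the coverage per batch. Reads sample the DNA at random, so coverage equals bases sequenced × read share ÷ genome length. Here that is at least 6,000 Mb × 0.02 ÷ 3 Mb = 40×.

Splitting a budget harms CONCOCT when coverage approaches zero and noise and pseudocounts warp its logarithms. That calls for deeper samples or a multinomial count model. At 40×, even a 1 kb contig collects hundreds of short reads, so she should proceed, keeping sixty separate coverage columns. Reports on this trade-off disagree, so she should verify the bins with single-copy genes.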